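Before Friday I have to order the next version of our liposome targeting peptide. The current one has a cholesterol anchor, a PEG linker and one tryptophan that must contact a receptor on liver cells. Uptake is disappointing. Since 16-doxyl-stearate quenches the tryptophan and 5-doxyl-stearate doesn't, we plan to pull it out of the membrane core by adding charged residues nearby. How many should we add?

Hold the order, because the tryptophan may already be in water. An exposed residue can give exactly your pattern, probably because the 16-doxyl label loops up to the interface. Those data establish no depth, and extra charges could harm receptor recognition while fixing nothing.

Titrate your existing conjugate with acrylamide, with and without liposomes, at 290 nm excitation. Take Ksv as the slope of unquenched over quenched intensity versus concentration, and include untagged peptide as a baseline. Collect emission spectra as well. Separately, confirm anchoring with di-8-ANEPPS liposomes, whose 455/525 nm excitation ratio at 670 nm emission should change and level off as peptide binds.

If the peptide binds, retains well over half its Ksv and shows no blue shift, drop the redesign and examine ligand density or receptor affinity. If it barely binds, fix the anchoring. Try charged variants only if strong protection accompanies bluer, brighter emission.

Support for this explanation is narrow, and hydrophobic peptides can truly insert, so let these measurements decide. Check that the 5-doxyl probe entered your liposomes, too.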